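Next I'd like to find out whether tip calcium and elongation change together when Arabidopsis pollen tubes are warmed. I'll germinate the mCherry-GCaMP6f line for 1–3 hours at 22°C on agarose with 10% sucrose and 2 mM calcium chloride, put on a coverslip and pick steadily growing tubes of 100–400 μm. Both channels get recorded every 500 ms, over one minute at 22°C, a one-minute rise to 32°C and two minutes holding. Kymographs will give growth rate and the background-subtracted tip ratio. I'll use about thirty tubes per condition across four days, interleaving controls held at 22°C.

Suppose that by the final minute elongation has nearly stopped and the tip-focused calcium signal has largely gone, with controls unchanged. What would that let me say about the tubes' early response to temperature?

A tube that stops growing and loses its tip gradient could be responding to warmth or simply dying, so that distinction comes first. Although 32°C is stressful for Arabidopsis pollen, two minutes there is a mild exposure, and killing most tubes would probably require a substantial temperature overshoot. Death also tends to look different. Membrane failure in 2 mM external calcium should initially flood the cytosol and raise the ratio, while bursting expels cytoplasm and mCherry. Both would be apparent in the recordings. A fading apical signal in an intact tube fits reduced calcium entry much better.

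Warming could also affect the measurement, through fluorophore brightness, sensor affinity or focus drift. The ratio largely compensates for modest defocus, and direct temperature effects should act on tip and shank alike. To erase a normally severalfold calcium gradient, they would have to disable or saturate the sensor, which is implausible over ten degrees. Comparing tip with shank in the same kymographs checks this, and elongation is measured independently of the ratio. The unchanged controls already argue against illumination or time under the coverslip as the explanation.

The result would therefore support the conclusion that warming from 22°C to 32°C rapidly suppresses both elongation and the tip-focused calcium gradient, within about three minutes of the ramp starting. This is most plausibly an early physiological response of living tubes. It would not establish that calcium loss causes arrest, since growth and tip calcium influx sustain each other, nor whether the tubes later recover or adapt. Aligning the two traces for each tube may reveal which changes first, and returning some tubes to 22°C would test reversibility.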